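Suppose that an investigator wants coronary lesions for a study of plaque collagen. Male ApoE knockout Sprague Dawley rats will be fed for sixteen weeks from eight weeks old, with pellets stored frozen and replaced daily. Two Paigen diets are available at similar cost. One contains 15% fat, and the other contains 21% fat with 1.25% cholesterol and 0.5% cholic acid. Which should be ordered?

Rancidity is a familiar concern with fatty feeds, but freezing and daily replacement deal with it. The harder issue is choosing a dose for a subject whose capacity to eliminate it is reduced. In such a subject, a modest increase may make the difference between gradual damage and rapid collapse. The dose here is dietary lipid, and the reduced capacity is lipoprotein clearance. Choosing the richer feed to obtain more plaque could therefore yield no mature plaque at all.

The 21% formula, which wild-type rats tolerate for months, can kill a whole knockout cohort suddenly within two weeks. The lungs become edematous, probably as a result of lipid overload. Laboratories disagree on the outcome, and although fat is the suspected ingredient, no safe level is known.

The investigator should order the 15% diet, which can produce coronary disease in knockouts, and test survival in a few animals for at least four weeks while the rest eat chow. Breathing and activity are checked twice daily, and lipids at baseline, around day five and weekly. A continuing steep rise calls for withdrawal, and labored breathing for euthanasia. If the diet passes, the full study proceeds under continued observation, with chow-fed knockouts included to show whether it adds disease.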